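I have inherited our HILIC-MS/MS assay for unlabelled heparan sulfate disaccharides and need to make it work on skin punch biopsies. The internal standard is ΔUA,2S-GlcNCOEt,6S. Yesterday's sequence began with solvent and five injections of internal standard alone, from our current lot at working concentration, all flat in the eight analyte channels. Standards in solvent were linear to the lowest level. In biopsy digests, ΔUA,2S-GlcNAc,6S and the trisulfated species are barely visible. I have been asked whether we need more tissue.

Seeing ΔUA,2S-GlcNAc,6S among the weak peaks makes me think of the internal standard, which is just one CH₂ heavier. An analogue can set its neighbour's detection floor when it puts signal into that channel. But that signal would have appeared in yesterday's five injections, and they were clean at the lot and concentration we use. I can keep the spike and troubleshoot in the ordinary way.

1. I will compare the internal standard's raw area in digests and solvent standards. The assay works in solvent, so suppression by salts or other tissue components is my leading candidate.

2. I will split a finished digest and add a known amount of all eight disaccharides to one half. For each, I will divide the increase in raw area by the area that amount gives in solvent, keeping final volumes equal. A value well below one points to a matrix effect. I need separate values because suppression changes across the gradient.

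3. If the response is suppressed, I will improve the cleanup or move the affected peaks away from the interference, then repeat the addition.

4. I will inspect full scans for sodium adducts and sulfate loss. Adducts would call for better desalting, and sulfate loss for gentler source settings.

5. I will carry a low standard through the preparation and compare it with one added afterwards, to find losses on tubes and filters.

6. I will confirm the revised procedure with replicate low additions to digest, using the same final internal standard concentration in samples and calibrants.

If response and recovery are both good, the small peaks probably mean that the digests contain little of these disaccharides, and I will ask for more tissue. I will revisit the spike's contribution when its lot or concentration, or the instrument, changes.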